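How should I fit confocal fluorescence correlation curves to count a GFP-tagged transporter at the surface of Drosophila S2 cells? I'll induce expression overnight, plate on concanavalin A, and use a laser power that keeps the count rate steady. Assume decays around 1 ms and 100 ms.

Bleaching is the usual worry, but a steady count rate argues against it. Consider instead that your 2 µm focus is hundreds of times deeper than the membrane. Unresolved layers get credited to whichever one you're studying. In epithelial cultures, reporter-positive cells lying on the sheet can be scored as part of it in flattened images.

Your extra layer is cytoplasm. For adrenergic receptors, protein moving on internal membranes gives a 1 ms decay even without free GFP. If your transporter does likewise, fitting that decay as blinking will overstate the dark fraction and surface number.

Start with slow 2D plus fast 3D diffusion, times a photophysics term initialised at 5–10 µs. Since this is only a suspicion for your protein, double the pinhole diameter on several cells. Keep the 3D term, and exclude it from the surface count, if the fast time grows. If it stays put, assign it to photophysics.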